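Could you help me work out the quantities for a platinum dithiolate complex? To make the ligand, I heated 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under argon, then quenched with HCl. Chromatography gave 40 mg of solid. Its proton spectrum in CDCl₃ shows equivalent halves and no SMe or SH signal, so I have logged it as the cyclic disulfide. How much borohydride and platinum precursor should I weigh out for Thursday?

Count the sulfurs in your solid before weighing anything. These conditions can expel one sulfur and close the biaryl to a dibenzothiophene, which should be your leading candidate. It would have equivalent halves and no SMe or SH signal, just as you describe, but borohydride will not turn it into a dithiolate.

1. Obtain a high-resolution mass spectrum with soft ionization. Your precursor has a neutral monoisotopic mass of 498.148. Subtract 28.031 for the dithiol, 30.047 for the disulfide and 62.019 for the dibenzothiophene, giving about 470.12, 468.10 and 436.13. Allow for any adduct. If the lightest ion could be a fragment, request sulfur analysis.

2. While you wait, find the protons ortho to the central biaryl bond, which have couplings of no more than about 2 Hz. Ring closure makes them deshielded bay protons, so a narrow signal in the mid-8 ppm region is an early warning. A similarly substituted, twisted disulfide should resonate further upfield. Your naphthyl groups also give a narrow signal, so assign with care.

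3. Treat a small portion with borohydride. A disulfide should give a thiol that can be oxidized back, whereas the dibenzothiophene should remain unchanged.

4. For firm confirmation, brominate dibenzothiophene at positions 2 and 8, perform a Miyaura borylation, attach the naphthyl groups by Suzuki coupling and compare spectra.

5. Calculate the complexation quantities only if both sulfurs are present. In that case, 40 mg of disulfide is about 0.085 mmol, and you can scale your procedure to that. If only one remains, save the platinum and try a shorter or cooler demethylation, monitoring the sulfur count.

The evidence for this closure is narrow, and its scope and temperature threshold are unknown. Milder conditions may or may not preserve your ligand, so test them on a few milligrams first.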